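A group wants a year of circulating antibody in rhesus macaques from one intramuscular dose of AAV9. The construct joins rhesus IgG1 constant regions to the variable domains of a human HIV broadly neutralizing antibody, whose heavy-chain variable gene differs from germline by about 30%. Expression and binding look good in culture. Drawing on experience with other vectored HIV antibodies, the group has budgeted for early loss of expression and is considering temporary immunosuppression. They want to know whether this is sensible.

**How does early loss of expression arise?** Macaques make anti-drug antibodies that clear the product, a response associated with heavy somatic mutation.

**When does experience with HIV antibodies mislead?** It can overstate the risk for lightly mutated antibodies. Even mouse variable domains on rhesus constant regions can last for months, so those merit a pilot without immunosuppression.

**Should this group change its plan?** No. At 30% divergence, its antibody is just the kind that experience describes. It should budget for losses, consider immunosuppression, and monitor both product and anti-drug antibodies.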